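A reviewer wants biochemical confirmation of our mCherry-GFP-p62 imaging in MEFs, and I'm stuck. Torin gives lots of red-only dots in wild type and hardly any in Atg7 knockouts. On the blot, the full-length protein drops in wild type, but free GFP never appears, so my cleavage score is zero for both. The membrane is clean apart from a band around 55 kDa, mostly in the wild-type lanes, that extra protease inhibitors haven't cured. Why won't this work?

It probably has worked: 55 kDa is the size of mCherry-GFP left intact after lysosomal digestion of p62. The tandem tag need not release GFP alone. That would explain why the band is mostly in wild type and why extra inhibitors don't remove it, since it forms before lysis.

To confirm this for the reviewer:

1. Probe for mCherry as well as GFP. The same band should react with both and be absent from untransduced MEFs. Use a fresh blot if you have already probed for p62 or tubulin, since both run nearby.
2. Run wild type and Atg7 knockouts with vehicle, Torin, and Torin plus bafilomycin A1. Match your imaging conditions, or start with 250 nM Torin 1 and 100 nM bafilomycin for four to six hours. Bafilomycin should preserve the full-length protein and prevent the fragment from rising, though existing fragment may persist.
3. Rescore cleavage as fragment/(fragment + full-length), using one antibody and unsaturated exposures. Your existing images may already be sufficient.

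Lyse directly in SDS buffer and sonicate, because p62 aggregates are lost in the pellet with mild detergents, especially in the knockout. Heat at 70°C for ten minutes, since boiling can split mCherry and create extra bands. A little fragment in the knockout could reflect Atg7-independent delivery or cleavage, so compare the Torin-induced increase between genotypes.

If the band fails these checks, show that the loss of full-length reporter requires Atg7 and is blocked by bafilomycin, alongside endogenous LC3-II with and without bafilomycin. That is good biochemical confirmation in its own right.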